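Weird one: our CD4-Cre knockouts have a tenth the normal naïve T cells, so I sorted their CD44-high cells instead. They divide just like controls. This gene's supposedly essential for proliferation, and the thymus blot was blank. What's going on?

My bet is that your CD44-high cells are escapers that kept an intact floxed allele. If the gene is essential, the few cells that avoid deletion have a huge advantage. They expand in the lymphopenic mouse and turn CD44-high as they do, so your sort enriches for them. They can fill that gate in both CD4 and CD8 cells, even in young mice. A blank thymus blot mostly reflects double positives and would miss a few percent of undeleted cells.

Sort naïve and CD44-high cells separately from both lineages and measure the floxed exon by genomic qPCR, against Cre-negative cells and knockout thymocytes. Blot for protein if numbers allow, and include cells recovered after your proliferation assay, since culture selects further. Substantial retained exon or protein in the dividing cells settles it. That would mean the mutants fail to persist or compete, which could reflect poor survival or poor division.

If they really are deleted and lack protein, memory-phenotype cells may depend less on the gene, perhaps through a paralogue, or its real job may be naïve cell survival. Before concluding that, compare them with CD44-high controls, gating on TCR beta and excluding NKT cells. Use the same gates for genotyping, as gamma delta cells are often CD44-high and largely missed by CD4-Cre.

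The cleaner experiment is acute deletion in mature naïve cells, using CreERT2 or Cas9 ribonucleoproteins. Rest them in IL-7 until the protein is gone, then stimulate and read dye dilution alongside viability. A Cre reporter helps enrich, but doesn't prove your gene has deleted.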